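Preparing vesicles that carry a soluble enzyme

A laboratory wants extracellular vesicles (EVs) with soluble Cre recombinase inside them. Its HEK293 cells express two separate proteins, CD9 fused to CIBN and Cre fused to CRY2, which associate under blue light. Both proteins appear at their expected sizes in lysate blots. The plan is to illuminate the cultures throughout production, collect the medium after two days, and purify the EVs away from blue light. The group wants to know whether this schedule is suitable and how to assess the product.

A blot of purified EVs shows whether cargo is covalently joined to its anchor, and cargo joined in that way needs a cleavage reaction to become soluble. This causes trouble with the self-cleaving NS3 linker TimeSTAMP. When asunaprevir blocks that linker during production, the packaged fusion stays almost entirely intact despite washing and warming, so such EVs should be made without the drug.

Here, Cre and the anchor are separate polypeptides. Their association reverses in the dark, and no protease has to resume work inside a vesicle. The planned schedule is appropriate. Leaving out the light would simply remove the means of recruiting Cre.

1. Illuminate the cultures during production, checking that the lamps neither heat the medium nor reduce viability.

2. Grow a matched culture in the dark and another expressing only the Cre protein. These show how much cargo enters the preparation without recruitment.

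3. Harvest at two days and purify away from blue light. Use the EVs or freeze them in aliquots.

4. Blot cell lysates and equal numbers of EV particles for Cre, and compare conditions by cargo per particle. Expect a band at the size of Cre plus CRY2. There is no cleaved fraction to calculate, and a denaturing gel cannot show whether the partners were still associated in the vesicle.

5. Treat EVs with protease, with and without detergent. Luminal cargo should survive unless the membrane is dissolved.

6. Test delivery separately in Cre reporter cells, reading recombination at about 48 hours. Include untreated cells and a positive control such as fusogen-bearing Cre vesicles.

If well-loaded EVs give little recombination, examine endosomal escape before changing the lighting schedule. Chloroquine, titrated around 50 µM alongside a viability measurement, is one way to do so.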